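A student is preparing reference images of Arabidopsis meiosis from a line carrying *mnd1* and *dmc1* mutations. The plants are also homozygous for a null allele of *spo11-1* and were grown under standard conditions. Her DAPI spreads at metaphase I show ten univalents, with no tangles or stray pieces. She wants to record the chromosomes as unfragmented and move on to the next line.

**When can whole-looking univalents mislead?**

They mislead when breaks form and remain unrepaired. Cohesion probably holds the pieces together, so damage may stay hidden until sisters separate at anaphase II.

**Does that apply to these plants?**

It does not. Without SPO11-1, programmed meiotic double-strand breaks are not made, so there are none to conceal.

**What should she record?**

She should score the metaphase I spreads as usual and record ten unfragmented univalents, with no need for second-division counts. The chromosomes are whole because they were never cut, which says nothing about repair.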